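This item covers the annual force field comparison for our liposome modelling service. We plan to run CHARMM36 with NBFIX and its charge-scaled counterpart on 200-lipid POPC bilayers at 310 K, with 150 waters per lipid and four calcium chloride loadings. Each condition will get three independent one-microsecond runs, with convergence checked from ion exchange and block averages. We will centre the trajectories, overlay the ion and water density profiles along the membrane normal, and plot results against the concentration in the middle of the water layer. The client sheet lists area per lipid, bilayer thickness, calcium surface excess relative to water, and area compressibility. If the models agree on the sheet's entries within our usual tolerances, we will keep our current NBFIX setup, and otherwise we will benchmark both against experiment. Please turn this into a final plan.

Our main concern is whether the models could agree on the sheet while treating calcium differently enough to matter to clients. Area per lipid and thickness are coupled and may respond only weakly to binding, while compressibility is noisy, so those three could agree without telling us much. The surface excess, however, directly measures net calcium accumulation, and a substantial difference in affinity should appear there. Defining it relative to water also removes any dependence on where we put the dividing surface.

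Stronger binding will deplete the solution, so equal loadings need not mean equal free concentrations, but plotting against the midpoint concentration already handles that. Our 30,000 waters give a layer roughly 14 nm thick, enough for a bulk-like centre at tens of millimolar and above. Very dilute loadings would be noisier, which the replicates should reveal. Slow calcium release is a plausible risk over a microsecond, but our ion exchange check addresses it directly.

The models could still reach the same excess with different binding depths or coordination. The density overlays would expose the former, and we report neither to clients. They could also share a bias through their common lipid parameters. Agreement therefore would not prove accuracy, though it would show that switching makes no material difference to what we deliver.

We will go ahead as written, running both models at four loadings in triplicate, for 24 microseconds in total, and comparing the four entries at matched midpoint concentration. If they agree within our usual tolerances we keep NBFIX, and otherwise we benchmark both against experiment.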